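**Interpreting catalytic mutants**

A hasty reader takes "saturating repressor" to mean a silent promoter. In engineered E. coli, T7 promoters still leak, and leak more as polymerase rises, possibly because it gets in before repressor rebinds after replication. Models that ignore this exaggerate repression. In general, a suppressed activity can remain appreciable, especially when driven hard.

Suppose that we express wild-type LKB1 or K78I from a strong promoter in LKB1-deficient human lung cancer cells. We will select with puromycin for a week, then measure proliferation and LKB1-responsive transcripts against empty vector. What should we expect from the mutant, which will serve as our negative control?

This control relies on suppression rather than removal, so abundance may magnify what remains. The mutation stands where the repressor did, and strong expression supplies the drive. The baseline may read high, making transcripts seem kinase-independent.

K78I reportedly keeps about 10% activity. In mouse colorectal tumours it restores transcription and anti-PD-1 sensitivity but not growth control, probably through differing thresholds. Suspect transcriptional rescue here too, and check:

1. Add D194A as the inactive control, matching protein levels.
2. Measure phospho-SIK, using lysate dilutions to establish detection below 10%.
3. Score proliferation and transcripts separately.
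4. Read rescue by K78I alone as suggesting a low activity requirement, and require D194A rescue for kinase independence.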